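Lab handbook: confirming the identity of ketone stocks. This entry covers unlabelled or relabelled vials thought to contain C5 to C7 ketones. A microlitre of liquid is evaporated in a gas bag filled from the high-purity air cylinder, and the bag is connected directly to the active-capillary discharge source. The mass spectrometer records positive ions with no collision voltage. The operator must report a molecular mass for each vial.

1. Scan clean bag air from m/z 10. A dominant 29, probably N₂H⁺, warns of protonation energetic enough to shatter ketones.
2. Do not assign masses from dry scans, which resemble collision-induced spectra of MH⁺ rather than showing intact ions or NO⁺ adducts.
3. Supply three quarters of the inlet flow through a water bubbler for at least eight minutes, because protonated water ionises gently.
4. Subtract one from the MH⁺ peak, remembering that its hydrate lies 18 higher.
5. Verify with a known ketone, since evidence across instruments is thin.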